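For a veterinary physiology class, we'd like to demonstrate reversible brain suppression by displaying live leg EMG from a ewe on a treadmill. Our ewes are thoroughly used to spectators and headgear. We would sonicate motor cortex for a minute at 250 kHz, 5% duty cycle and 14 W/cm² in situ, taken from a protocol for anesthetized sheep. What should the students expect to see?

Stage fright would be the natural worry, but your ewes already know the audience and equipment.

The unfamiliar element is a dose proven only on sleeping patients, so to speak. Stillness under anesthesia can't tell you whether a stimulus will bother someone awake. Your class may well watch a startled ewe with a jumping trace, and leave believing that the beam activates motor cortex.

Most awake sheep shake their heads or move suddenly at that intensity, although it does no detectable tissue damage. Why is unknown. Before the class, try about ten seconds on your chosen ewe, and keep reducing and retesting until she walks on undisturbed. Expect to reach about 5 W/cm², a third or so of your figure. Suppression there is detectable but subtle, so display rectified amplitude in 30-second averages against baseline. Tell students to look for unchanged stepping and a contralateral fall of roughly 4–8% that recovers within two minutes.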